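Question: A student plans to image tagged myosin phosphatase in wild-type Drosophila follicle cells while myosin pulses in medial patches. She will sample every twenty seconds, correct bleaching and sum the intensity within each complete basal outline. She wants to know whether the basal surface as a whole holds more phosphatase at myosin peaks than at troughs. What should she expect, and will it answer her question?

Model answer: Her measurement merges regions that behave differently, so increases in one can be offset by decreases in another. That does happen here. Phosphatase moves toward the myosin patch from the surrounding basal surface, and someone asking whether it oscillates locally would need a small region on that patch.

Her question, however, concerns the total. Moving protein from one place to another inside the outline cannot change how much the outline contains, so the cancellation is correct bookkeeping. She should use the complete outline as planned, compare peaks with troughs within each cell, and expect nearly equal amounts, indicating little or no net recruitment to the basal surface.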